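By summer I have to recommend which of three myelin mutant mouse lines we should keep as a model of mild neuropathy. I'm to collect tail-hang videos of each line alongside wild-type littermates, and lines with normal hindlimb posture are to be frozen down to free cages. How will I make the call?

I'll film six full minutes before calling any line normal, with approval and stopping for distress. L-MPZ heterozygotes tend to close their hindlimbs only after minutes. Ours might too, so a half-minute test could discard the very model we want.

Scoring blind, I'll compare each line's hindlimb angles with littermates' at 1–2 and, chiefly, 4–5 minutes. Late narrowing gets motor nerve conduction and rotarod, where deficits would support motor impairment without excluding passive hanging. Unchanged posture won't prove healthy nerves. I'll give cage priority to lines with a corroborated difference.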